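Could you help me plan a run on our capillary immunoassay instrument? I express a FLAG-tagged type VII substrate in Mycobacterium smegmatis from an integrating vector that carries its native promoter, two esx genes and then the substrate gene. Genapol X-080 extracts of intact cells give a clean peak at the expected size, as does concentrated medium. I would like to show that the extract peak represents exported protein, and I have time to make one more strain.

Make that strain with both esx genes deleted from the vector. Keep the promoter and the substrate's ribosome-binding site, coding region, secretion motif and tag unchanged.

A motif point mutant is tempting, but it can lose the medium peak while retaining a full-sized extract peak. You would then mistake nearly your whole signal for background. Removing the pair can eliminate both peaks.

Run whole cells, medium, extract and extracted pellet from each strain. Probe for FLAG, a cytosolic lysis marker and a native surface protein. The lysis marker should stay with the cells, and the surface protein should extract normally.

Accept the control if FLAG is absent from extract and medium, yet abundant enough in cells that you would have detected export. It need not accumulate. If an extract peak remains, consider chromosomal esx copies, pair-independent export or nonspecific extraction, and test a mutant of the responsible secretion system.

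Support for this choice is narrow and qualitative, so those checks matter. Confirm exposure by immunostaining intact cells.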